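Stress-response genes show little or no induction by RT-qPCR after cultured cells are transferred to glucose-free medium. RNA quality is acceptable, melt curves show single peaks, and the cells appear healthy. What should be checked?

Check the serum first. Ordinary FBS at 10% typically adds around 0.5 mM glucose, and leftover high-glucose medium adds more, which can be enough to keep cells comfortable for hours. Use dialysed FBS and rinse twice with warm glucose-free medium. Check the formulation for pyruvate too, since it cushions energy stress, as does glutamine.

Timing and target choice come next. Sample at 2, 4, 8 and 24 hours at about 60% confluence, alongside controls given the same medium with glucose added back. DDIT3, ATF3 and HSPA5 are useful targets, whereas ATF4 is regulated largely through translation. TXNIP usually falls sharply, making it a handy check that the cells noticed the withdrawal.

Also look at your existing raw Cq values, because a shifting reference can distort the result. GAPDH is a poor choice here, so validate two alternatives, such as TBP and RPLP0, at equal RNA input.

Include a well treated with 2 µg/ml tunicamycin for six hours in the next run. If that fails to induce DDIT3 and HSPA5, suspect the assay or already stressed controls, and check primer efficiency and no-RT reactions. If it works but withdrawal doesn't, measure glucose in the spent medium. If none remains, your cells probably cope on other fuels, so omit pyruvate and extend to 48 hours.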